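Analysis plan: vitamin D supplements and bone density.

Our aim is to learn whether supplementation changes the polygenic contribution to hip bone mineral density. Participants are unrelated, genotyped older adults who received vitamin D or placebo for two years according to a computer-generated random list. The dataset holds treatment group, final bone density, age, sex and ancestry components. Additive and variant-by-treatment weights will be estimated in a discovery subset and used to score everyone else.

Multiplying an interaction score by a measured exposure can mislead when that exposure is a heritable trait whose genetic effects the outcome might modify. Here a random list set the exposure, so neither genotype nor bone density could influence it. We will therefore use treatment group directly, fitting this model in the held-out participants:

Density ~ S_add + treatment + S_int + S_int×treatment + covariates.

S_add and S_int are the standardized additive and interaction scores. We will test the product with robust standard errors, since residual variance may differ between groups. No reverse analysis is needed.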